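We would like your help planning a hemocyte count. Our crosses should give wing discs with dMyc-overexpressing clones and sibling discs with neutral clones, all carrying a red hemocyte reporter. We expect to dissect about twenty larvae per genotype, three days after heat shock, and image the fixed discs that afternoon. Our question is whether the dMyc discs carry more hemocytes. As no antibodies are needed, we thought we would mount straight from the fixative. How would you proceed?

Mount only some directly, since unwashed counts fluctuate widely and leave retention unmeasured. Expect three or four gentle 10-minute washes to clear most control hemocytes and leave more on dMyc discs. Longer washing erodes those too, though the large dMyc excess can survive ten washes. Other labs' results are mixed, so fix both genotypes together and compare zero, four and ten gentle washes with four vigorous ones. If the dMyc-to-control ratio rises with gentle washing, repeat on new larvae. Then settle on one protocol and report the washed counts as retention, alongside the unwashed numbers.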